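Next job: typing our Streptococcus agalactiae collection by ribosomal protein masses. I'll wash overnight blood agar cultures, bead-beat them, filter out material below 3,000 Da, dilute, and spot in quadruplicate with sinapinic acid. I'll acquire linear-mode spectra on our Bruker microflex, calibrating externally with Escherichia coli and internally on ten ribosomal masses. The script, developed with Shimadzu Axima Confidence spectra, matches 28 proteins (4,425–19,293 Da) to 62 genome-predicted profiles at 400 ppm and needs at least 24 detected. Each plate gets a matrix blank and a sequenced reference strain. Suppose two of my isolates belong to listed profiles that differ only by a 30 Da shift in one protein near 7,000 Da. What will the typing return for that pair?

Let's size the gap first. At 7,000 Da, 30 Da is about 4,300 ppm, against a matching window of 2.8 Da either side. A microflex peak there is roughly 10 Da wide, so with internal calibration we can place the two variants separately, whichever instrument the script was developed on.

Could our preparation imitate that shift? Sinapinic acid adds satellites around 206 or 224 Da higher, while sodium and potassium add 22 and 38 Da, all outside the window. Double oxidation adds 32 Da, close enough to consider, but brief bead-beating should leave the unmodified peak dominant. Formylation adds 28 Da, but we have no formic acid step.

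Could we lose peaks instead? Washing removes most blood agar material and salts, and the filter retains a 7,000 Da protein. Weak signals near 19,000 Da are the likeliest threat to our 24-protein minimum, but the reference strain would expose a general shortfall, and our distinguishing protein sits in a favourable range.

We should therefore get two different, correct profile assignments, with the distinguishing peaks 30 Da apart. We need only confirm that this protein is among those detected in each isolate, since reaching 24 does not itself guarantee that.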